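Anyone screening drugs against liver flukes would be inclined to call a motionless parasite dead. From my reading, though, paralysed juveniles can keep intact membranes and working enzymes for days. Stopping movement is easier than killing, and only a separate viability test distinguishes them.

Microbiologists make a comparable leap when they call Pseudomonas colonies cooperative because they clear milk agar. Some of these supply the clearing enzyme but rely on neighbours for another that growth requires. In both fields, passing the easy test earns credit for the hard one.

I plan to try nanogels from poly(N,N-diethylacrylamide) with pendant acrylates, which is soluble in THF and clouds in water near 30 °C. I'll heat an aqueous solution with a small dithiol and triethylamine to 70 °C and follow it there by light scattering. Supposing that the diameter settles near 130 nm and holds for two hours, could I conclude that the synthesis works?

That would be awarding the same unearned credit. A steady diameter is my motionless fluke or cleared agar, and a covalent network is the harder achievement. Since warm chains can stay aggregated without reacting, I could conclude only that they had collapsed. Unlike the fluke workers, I need no stain to go further, because cooling removes what holds unbonded chains together.

I have a chemical reason for doubt as well. Acrylated poly[oligo(ethylene glycol) methacrylate] heated with these reagents in water can form small particles that disappear on cooling, probably because the reagents are poorly captured. Dripping everything together from THF gives it lasting crosslinks. Whether my polymer follows suit needs testing.

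I'll therefore make a second batch in THF, with 0.5 mg/mL polymer, one thiol per acrylate and catalytic amine. I'll drip it straight into three volumes of stirred 70 °C water, vented in the hood, and allow two hours. Then I'll take both batches to 10 °C and back, and write "nanogel" only for particles that swell, keep scattering and shrink again.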